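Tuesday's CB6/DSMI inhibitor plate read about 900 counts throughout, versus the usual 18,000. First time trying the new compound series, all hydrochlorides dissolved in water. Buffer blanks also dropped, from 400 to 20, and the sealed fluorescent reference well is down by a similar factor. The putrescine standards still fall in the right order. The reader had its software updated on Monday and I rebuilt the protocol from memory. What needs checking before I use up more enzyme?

Check the detector gain in the rebuilt protocol first. Your samples and blanks both fell 20-fold, leaving signal over blank unchanged at 45, and the sealed reference fell with them. That points to the reader, since neither the compounds nor the enzyme can affect a sealed well.

Open a data file from before Monday and compare its settings with Tuesday's. Start with gain or PMT voltage, including automatic versus fixed, then check attenuation, flash count and integration time. Confirm the wavelengths, bandwidths, top or bottom optics, focal height and plate definition as well. Import the old protocol if you can.

Then read the sealed reference, buffer and fresh CB6/DSMI with putrescine standards, none of which needs enzyme. You should recover about 400 for buffer and 18,000 for the usual reporter mix. If identical settings still read low, ask the manufacturer whether the update changed scaling or calibration. Lower counts alone are harmless if the standards are as precise as before.

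Tuesday's data may well be usable, so normalise to that plate's controls and check replicate scatter and Z′ before repeating it.

While you have the test plate out, add each new compound at its top concentration, with and without putrescine. Amine hydrochlorides can bind CB6 and mimic inhibition, which is worth excluding even though it did not cause this drop.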